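Five minutes of shaking with tiny ceramic beads helps to rid sputum RNA of bacterial DNA. Without it, tough bacteria probably survive the buffer that bursts human cells, keeping their DNA from the column meant to remove it. A treatment that suits one cell type can miss its better-protected neighbours.

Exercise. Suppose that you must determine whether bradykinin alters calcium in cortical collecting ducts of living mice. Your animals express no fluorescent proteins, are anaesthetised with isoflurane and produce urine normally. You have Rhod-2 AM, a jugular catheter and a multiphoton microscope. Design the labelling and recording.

Solution. One reagent must get to a particular cell type in mixed material, where the accessible cells tend to take it up and disguise failure in the rest. Proximal tubules resemble the human cells, since dye injected under the capsule loads them well. Collecting ducts resemble the bacteria and remain almost unlabelled, probably for lack of access. Inhibiting dye export does not rescue them. The error here is a missing signal, so you would wrongly dismiss bradykinin.

Beads would destroy the preparation, so get past the tissue by micropuncture. Infuse about 10 µM dye, as a pilot dose, into a distal tubule or the interstitium beside it. Allow half an hour, then check that the ducts themselves are brighter than uninjected tissue. Some loaded cells will spike to about three times their resting brightness unprompted. Credit bradykinin only if the change from an equally long baseline exceeds that seen with vehicle.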